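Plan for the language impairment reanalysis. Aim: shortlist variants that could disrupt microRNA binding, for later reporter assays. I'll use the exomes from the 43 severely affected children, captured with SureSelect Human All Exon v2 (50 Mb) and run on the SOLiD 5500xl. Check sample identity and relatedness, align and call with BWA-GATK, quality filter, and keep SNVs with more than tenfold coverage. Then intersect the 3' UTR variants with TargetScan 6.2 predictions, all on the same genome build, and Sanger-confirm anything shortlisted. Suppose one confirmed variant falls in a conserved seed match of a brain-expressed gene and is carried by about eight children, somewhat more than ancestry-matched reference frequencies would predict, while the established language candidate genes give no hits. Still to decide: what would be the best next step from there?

This capture targets coding exons, so most 3' UTR sequence away from the stop codon will be poorly covered. The lack of hits in established genes therefore says little about their microRNA sites. However, missing other sites cannot undermine a Sanger-confirmed variant, and I only need a shortlist, so the next step is unchanged. The modest excess of carriers does not establish association, but a conserved seed match in a brain-expressed gene gives a specific, testable prediction.

Next, I'll clone the reference and variant 3' UTRs into luciferase reporters, include a seed-deletion control, and co-transfect the predicted microRNA or a control mimic to test whether the variant weakens repression.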